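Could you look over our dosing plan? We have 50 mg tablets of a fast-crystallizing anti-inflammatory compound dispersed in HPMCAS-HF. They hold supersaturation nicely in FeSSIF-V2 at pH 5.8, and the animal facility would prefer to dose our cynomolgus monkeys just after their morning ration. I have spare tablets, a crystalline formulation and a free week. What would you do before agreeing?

Spend the week testing both formulations at pH 5.0, 5.5, 5.8 and 6.0, the reported intestinal range of fed monkeys. HF can release well at 5.8 yet barely dissolve slightly below it, leaving wet drug to crystallize.

Load at least twice each medium's crystalline solubility, follow release for five hours, and X-ray the residues. If supersaturation disappears at 5.0–5.5 and crystals form while the control stays unchanged, warn that feeding may lower and greatly delay exposure. Supporting evidence is limited, so confirm with fed and fasted dosing, sampling through 48 hours.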